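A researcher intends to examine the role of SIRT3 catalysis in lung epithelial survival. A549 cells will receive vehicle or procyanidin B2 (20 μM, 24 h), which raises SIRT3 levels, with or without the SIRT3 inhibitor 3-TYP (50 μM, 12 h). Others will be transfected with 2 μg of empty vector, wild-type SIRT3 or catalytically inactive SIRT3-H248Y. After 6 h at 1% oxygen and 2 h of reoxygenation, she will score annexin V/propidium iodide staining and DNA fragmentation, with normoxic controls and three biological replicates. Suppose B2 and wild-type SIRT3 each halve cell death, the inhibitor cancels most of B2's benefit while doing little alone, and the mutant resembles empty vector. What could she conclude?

The argument depends on the inhibitor and mutation removing catalysis without simply removing the protein. H248Y replaces the catalytic histidine and is a standard inactive form that normally expresses well. To mimic empty vector through instability alone, it would have to lose most of its overexpression. Likewise, 3-TYP is a nicotinamide analogue acting at the active site, with no particular reason to deplete SIRT3 within 12 h. Both would have to cause substantial protein loss independently to explain the pattern, which is unlikely. A routine SIRT3 blot would document this.

The compounds also have other actions. B2 is a redox-active polyphenol that could scavenge oxidants directly, and 50 μM 3-TYP may affect other enzymes. However, if scavenging supplied most of the protection, that protection should survive 3-TYP. If the inhibitor merely added toxicity, it should increase death on its own. Neither happens, although some off-target contribution remains possible, particularly because the genetic arm does not test B2 directly.

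The handling steps could shift the readout too. Transfection reagent and plasmid DNA stress cells, while detaching A549 cells can damage membranes and increase annexin V or propidium iodide staining. These effects would need to differ greatly between groups to produce a twofold change. Empty vector and mutant share the transfection burden, vehicle covers the solvent, and all groups share the plastic, gas changes and harvest. DNA fragmentation also provides a readout that does not depend on annexin binding.

She could reasonably conclude that increased SIRT3 protects A549 cells against hypoxia and reoxygenation in a way that requires its catalytic activity, and that most of B2's benefit probably depends on that activity. The pharmacological and genetic results support each other. They do not show that B2 binds SIRT3 directly, identify the relevant substrate or establish the same effect in normal lung epithelium.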